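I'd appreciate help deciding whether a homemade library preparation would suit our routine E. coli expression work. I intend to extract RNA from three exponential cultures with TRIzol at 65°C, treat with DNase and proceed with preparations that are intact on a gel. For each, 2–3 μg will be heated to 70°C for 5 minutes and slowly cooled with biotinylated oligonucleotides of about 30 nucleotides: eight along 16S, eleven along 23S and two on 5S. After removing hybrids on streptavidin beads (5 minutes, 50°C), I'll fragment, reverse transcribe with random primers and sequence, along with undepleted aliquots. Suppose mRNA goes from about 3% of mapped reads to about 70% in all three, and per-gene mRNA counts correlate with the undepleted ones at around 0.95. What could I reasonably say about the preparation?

The size of the depletion follows from the read ratios. The ratio of mRNA to other reads rises from 3:97 to 70:30, about 75-fold. Assuming those other reads are mainly rRNA, roughly 98–99% of it has been removed relative to mRNA.

Structured or broken rRNA could escape probes spaced a few hundred nucleotides apart. Hot TRIzol could nick RNA, and divalent cations carried over from DNase treatment could promote cleavage at 70°C, after the gel check. However, intact starting material needs only one successful capture per molecule, and fragmentation comes after removal. Any escape is already counted within the remaining 30% of reads. It may produce local rRNA coverage peaks, but these cost sequencing depth without invalidating mRNA counts.

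The probes and beads could also remove mRNA through partial complementarity or surface adsorption, while heating could favour some transcripts. Capture at 50°C discourages weak pairing, and widespread selective loss would spoil the agreement with undepleted aliquots. A correlation near 0.95 argues against that, especially given counting noise in libraries containing only 3% mRNA. It still allows a few individual outliers and does not test biases shared by both libraries, such as random priming.

The preparation can reasonably be described as suitable for routine expression profiling of intact RNA from exponential E. coli cultures. It reproducibly gives about 70% mRNA reads, roughly 23 times as many per mapped read, while largely preserving relative transcript abundance. That claim does not yet extend to degraded RNA or other species.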